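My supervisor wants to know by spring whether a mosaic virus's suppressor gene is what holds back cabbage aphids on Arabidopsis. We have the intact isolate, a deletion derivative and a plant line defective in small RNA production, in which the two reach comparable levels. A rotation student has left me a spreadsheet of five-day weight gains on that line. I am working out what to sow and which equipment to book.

What I lack is a reference: why do aphids do badly on wild-type plants with intact virus? The mutant could stunt them for another reason, so even identical gains would neither justify using it nor clear the gene.

I will sow both genotypes, give each mock, intact and deletion treatments, and recheck titers. Each group needs 24 or more day-old nymphs, weighed across five days and again after a spell on healthy wild type. My measure is the change in ln weight per day, against mocks of the same genotype that were also moved.

I must book the electrical penetration rig too, for roughly 15 other adults per group at 12 hours each. I will inspect both halves, since differences may appear late.

If phloem feeding drops and growth rebounds, I will call it deterrence. If feeding holds up and growth stays low, I will infer toxicity. Other outcomes remain open.

Should the deletion virus at restored titer match my reference, the gene is dispensable as a trigger, though it may help the virus accumulate. A different mechanism confined to intact virus in the mutant would be a latent activity.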